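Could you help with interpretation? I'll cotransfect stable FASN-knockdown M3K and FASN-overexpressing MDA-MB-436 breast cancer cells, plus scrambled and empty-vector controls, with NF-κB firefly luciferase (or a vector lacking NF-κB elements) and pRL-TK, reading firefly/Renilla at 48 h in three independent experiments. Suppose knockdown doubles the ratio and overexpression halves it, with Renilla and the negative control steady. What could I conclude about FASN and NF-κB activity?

The straightforward reading is that FASN restrains NF-κB transcriptional activity, since lowering FASN doubles the signal and raising it halves the signal. Steady Renilla argues against a normalisation artefact, and the unchanged control vector ties the effect to the NF-κB elements.

Could a plasmid misrepresent what happens at chromosomal genes? It lacks their native chromatin and neighbouring regulatory sites, so individual targets may respond more, less or not at all. That would matter for a claim about a particular gene. The reporter nevertheless draws on the cell's own nuclear NF-κB, which is the activity you are asking about, and the same construct is used on both sides of each comparison. Its artificial nature gives no reason to expect reciprocal, element-dependent changes in two cell backgrounds.

The reading therefore holds. You could conclude that FASN negatively regulates NF-κB-dependent transcription in these cells, directly or indirectly, with about a twofold change in reporter activity in each direction.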